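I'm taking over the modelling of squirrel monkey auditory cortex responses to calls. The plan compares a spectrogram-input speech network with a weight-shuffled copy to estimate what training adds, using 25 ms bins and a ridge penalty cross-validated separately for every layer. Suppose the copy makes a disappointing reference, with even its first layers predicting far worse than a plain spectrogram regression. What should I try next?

Most people would blame a penalty ill suited to so many features, but each layer gets its own tuning, so I'll put that aside.

What bothers me is that our stand-in for "before" is made by breaking "after". Breaking something seldom returns it to its original state. It can end up worse than it began, and then the distance back to the intact version includes repairing damage that I caused.

Our network began with small weights, in matrices that usually pass along most of their input. The shuffled copy has the typically larger trained weights without the arrangement that made them work, which probably pins units at their limits. No regression can recover detail about a call once it's gone. Averaging more shuffles would only give me a steadier underestimate, and I'd still credit the shortfall to learning.

Since permuting can discard information that an untrained network keeps, the next thing to try is a different control. I'll instantiate the architecture with its defaults under several seeds, with the same fixed preprocessing and no trained weights or normalization statistics. I'll also regress the spikes on the exact spectrogram that the network receives, with identical lags. The early untrained layers should land near that score, and if they don't I'll inspect them for saturated or silent units. I'll report trained minus re-initialized as the training benefit, and list re-initialized minus shuffled separately as the effect of the choice of control.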